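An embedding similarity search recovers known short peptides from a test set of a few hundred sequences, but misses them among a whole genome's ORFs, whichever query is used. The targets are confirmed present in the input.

Most likely the targets are being outranked by background. If you rank by cosine, first try Manhattan or Euclidean distance on the unnormalized vectors, since Euclidean on unit vectors just repeats the cosine ranking. With averaged ESM-1b embeddings, cosine can bury a real relative for every query, possibly because it ignores vector length. This may not hold for your model or family, so compare your targets' ranks under each metric.

A genome supplies tens of thousands of mostly spurious ORFs or more, and averaged embeddings of short sequences largely reflect length and composition, so even rare false matches fill the list. If the targets are still missed, take one and compare its score against the same query in both runs, computed exactly with the same metric.

- If the score is unchanged but the rank is poor, it is background. Remove repeats and ORFs inside longer genes, restrict length, and require a signal peptide if appropriate. Then try centring and scaling each embedding dimension using the genome's ORFs. If the same junk tops every query, subtract each candidate's average similarity to its nearest background neighbours.
- If the score changes, the runs are processing it differently. Compare the exact sequences, since an upstream start or retained leader shifts the average. Then check for padding included in the mean, a different model layer, or IDs scrambled by batching.
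- If the score should rank well but the search never returns it, suspect an approximate index or result cap, and use brute-force search.

Should ranks remain poor, train a logistic regression on known peptides against length-matched genomic ORFs, or rerank the top few thousand with a profile HMM, motifs and conservation. Judge each change by the ranks of held-out targets in the whole genome, since the small test is too easy.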